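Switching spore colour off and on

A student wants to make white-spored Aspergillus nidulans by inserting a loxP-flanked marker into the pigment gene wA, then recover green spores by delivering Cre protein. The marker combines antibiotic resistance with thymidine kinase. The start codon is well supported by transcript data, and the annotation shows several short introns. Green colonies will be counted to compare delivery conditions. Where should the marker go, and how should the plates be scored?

Place the cassette about 7 bp upstream of the start codon, deleting nothing. The full cassette can silence a gene from there or from an intron, but the sites differ after excision, when 34 bp of loxP and any cloning remnants remain. Just upstream, this scar can be nearly harmless. In an intron of about 50 bp, it can substantially reduce function despite an intact donor, branch point and acceptor, possibly because its hairpin hinders splicing. True excisants may then colour late and faintly, and go uncounted.

Use directly repeated sites, minimise remnants and orient the scar to add no start codon. Purify a correctly targeted white transformant, treat protoplasts with and without Cre, and select on fluorodeoxyuridine. Genotype with two flanking primers and one cassette primer. Clean excisants give only a product of wild-type length plus the scar.

Evidence for this placement is narrow, and results vary between laboratories. Check it by growing several confirmed excisants beside wild type and the white parent from equal inocula. Set the scoring day and threshold from the onset and intensity of colour.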